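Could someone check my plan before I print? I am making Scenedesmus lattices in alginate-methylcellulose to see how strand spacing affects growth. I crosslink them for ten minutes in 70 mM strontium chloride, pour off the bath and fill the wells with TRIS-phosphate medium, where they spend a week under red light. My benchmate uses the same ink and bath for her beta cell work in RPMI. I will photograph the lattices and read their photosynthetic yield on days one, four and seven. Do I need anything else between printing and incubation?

Best answer: No, your plan is fine. An extra step is needed when printed Scenedesmus goes from strontium crosslinking into RPMI-based medium. Moved directly, the algae can look normal and then die over several days, so those constructs first get five minutes in TRIS-phosphate medium.

Your lattices go into TRIS-phosphate and remain there all week. They never meet RPMI, and a separate soak would only give them the medium they are about to receive anyway. Crosslink, drain, add your medium and compare the strand spacings on the days you have chosen.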